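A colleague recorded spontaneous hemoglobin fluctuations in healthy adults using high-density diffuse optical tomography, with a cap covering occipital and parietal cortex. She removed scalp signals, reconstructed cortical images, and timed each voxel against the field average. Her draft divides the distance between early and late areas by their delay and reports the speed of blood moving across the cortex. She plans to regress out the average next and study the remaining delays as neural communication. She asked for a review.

The speed is not justified. Like BOLD, optical hemoglobin signals pass through a local vascular response whose timing varies by seconds, while arterial arrival differs by only about half a second. A simultaneous trigger can therefore resemble a moving wave. The support comes from limited fMRI evidence, and laboratories disagree, so she should test this on her instrument.

1. Filter the resting signals to 0.01–0.1 Hz and resample to about 0.2 seconds, using one hemoglobin species throughout. For each voxel, find the τ within ±6 seconds maximizing corr[voxel(t+τ), gray matter mean(t)]. Positive values mean later responses.

2. Retain peaks above about 0.3, checking this cutoff against an autocorrelation-adjusted null for her recording length. Chance correlations can draw false paths.

3. Run the most telling test by driving visual cortex synchronously with a wide-field reversing checkerboard, 6 seconds on and 24 off. Map lags against the activated region's mean. Neural latencies there differ by under 0.1 seconds, too little to explain delays near a second.

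4. If she has extensive resting data, extract local networks with spatial and then temporal independent component analysis. Map lags against each network's own time course. Small networks may span too little lag to help.

5. Center the maps, correlate each with the global lag map over shared voxels, and test the Fisher-transformed correlations across participants. Aligning network offsets to the global map can inflate a composite's agreement.

Agreement would show that the pattern needs no traveling trigger. She should then describe it as most likely reflecting regional differences in hemodynamic response timing. Lag alone cannot separate response from arrival, and transport still adds delay in draining veins.

Her planned regression, even with voxelwise shifts, would leave similar delays within network signals. Before inferring neural communication, she should shift each voxel earlier by its global lag. This is approximate, partly because the global signal may have neural sources.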